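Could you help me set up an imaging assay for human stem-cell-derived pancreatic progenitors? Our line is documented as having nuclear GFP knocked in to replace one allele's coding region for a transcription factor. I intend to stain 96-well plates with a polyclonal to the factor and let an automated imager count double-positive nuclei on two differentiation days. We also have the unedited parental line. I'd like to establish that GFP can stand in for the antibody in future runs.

The standard analysis treats double-positive nuclei as confirmation by two independent signals, but both could come from one molecule. In a mouse retinal BAC line, a supposed replacement retains a short native fragment, and the antibody to the native protein stains the resulting GFP fusion. Your knock-in may be fine, but check it before relying on overlap.

1. Sequence the actual junction. Amplify the edited allele with primers in the 5′ untranslated region and GFP, translate the sequence, and compare any retained residues with the immunogen. Give this priority, because even two dozen residues can matter and the documentation may omit them.
2. Stain edited and parental cultures on the same plate, without anti-GFP, and compare their patterns. Both GFP and the factor should be nuclear, so a normal-looking location cannot clear the antibody.
3. If you find a fusion, express it and plain GFP separately in cells lacking the factor, and stain both. Staining with only the fusion confirms recognition. Staining with plain GFP would also invalidate the overlap.

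While that is unresolved, set the imager up for a different comparison.

4. Pick an independent progenitor marker, M, and account for other cell types it labels in your cultures.
5. Stain parental wells for M and the factor, and edited wells of the same age for M and GFP.
6. With X representing the factor or GFP, export composition, N(X+ and M+)/N(X+), and coverage, N(X+ and M+)/N(M+).
7. Compare both fractions on both days, ideally bracketing a change in the factor's expression.

This workable comparison supports agreement between populations only, since the cultures and stains differ. For individual nuclei, first try an antibody against a region missing from the reporter.

Start with sequencing and the marker plates. Adopt your original count once you know that the reporter lacks the antibody's epitopes and the staining matches the parental pattern.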